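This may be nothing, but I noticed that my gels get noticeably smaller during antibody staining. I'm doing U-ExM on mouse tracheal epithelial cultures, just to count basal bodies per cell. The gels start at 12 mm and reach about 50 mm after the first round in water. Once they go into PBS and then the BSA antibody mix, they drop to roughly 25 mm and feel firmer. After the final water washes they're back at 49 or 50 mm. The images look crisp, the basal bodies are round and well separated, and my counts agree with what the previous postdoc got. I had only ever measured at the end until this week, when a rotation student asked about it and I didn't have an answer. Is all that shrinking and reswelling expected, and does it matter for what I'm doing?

Yes, that's expected, and it doesn't matter for your counts. The gel contains negatively charged acrylate groups whose counterions draw in water. In pure water that makes it swell fully, while the salt in PBS reduces the osmotic difference, so it shrinks to about half the diameter and feels firmer. Wash the salt out and it swells again, with the anchored proteins following along. That's the explanation to give your rotation student.

Your numbers are just what you'd hope for. Going from 12 mm to 50 mm is about 4.2-fold expansion, and returning to 49 or 50 mm shows essentially complete recovery. Round, well separated basal bodies and counts that match your predecessor's are good evidence that the preparation is working. The shrinkage is even useful, as a smaller, firmer gel is easier to handle and needs less antibody.

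Measuring at the end, as you've always done, is right, because that's the state you image. If a gel ever comes up short after the final washes, leftover salt is the usual reason, and another change or two of fresh water should restore it. Otherwise, carry on exactly as you are.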